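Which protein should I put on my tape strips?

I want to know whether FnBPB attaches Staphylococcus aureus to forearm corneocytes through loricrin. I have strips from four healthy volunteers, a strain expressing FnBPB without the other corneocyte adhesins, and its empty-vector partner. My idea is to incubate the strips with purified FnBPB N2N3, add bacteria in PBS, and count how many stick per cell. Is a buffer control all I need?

Make ClfB N2N3 your main blocker, since it also binds loricrin. FnBPB promotes bacterial aggregation, so its domain may cover loricrin while offering a new foothold to FnBPB on your bacteria. You could get clumps and an unchanged count even if loricrin matters. PBS without added zinc is no safeguard.

1. Split each volunteer's sample among buffer, ClfB, FnBPB and nonbinding ClfA, using each N2N3 domain at 6 µM.
2. Incubate for 40 minutes at room temperature, wash, and add bacteria for one hour at 37 °C. Use the empty-vector strain for background.
3. Count at least ten cells per condition, blinded, recording the fraction of bacteria in clumps too.
4. Calculate 100 × treated mean / buffer mean for each volunteer.

Inhibition by ClfB but not ClfA supports shared ligands, although ClfB binds several and cannot single out loricrin. Unchanged counts with new clumps after FnBPB treatment suggest bridging. That explanation rests on limited evidence, so check whether immobilised FnBPB domain captures your expressing strain but not its partner.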